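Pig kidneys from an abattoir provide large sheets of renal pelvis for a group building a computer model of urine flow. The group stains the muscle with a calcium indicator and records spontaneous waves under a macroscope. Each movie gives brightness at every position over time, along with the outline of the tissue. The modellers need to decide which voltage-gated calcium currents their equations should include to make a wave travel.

Compare concentration series of nicardipine and isradipine with one of the selective T-type blocker TTA-A2 before excluding any current. The reason follows from how a drug changes a wave.

A wave advances while inward current suffices to excite neighbouring tissue. In a simple model, the fraction of a current remaining at drug concentration C is f = 1 / (1 + C/IC50). The total is then

I = I(Cav1.2) × f(Cav1.2) + I(Cav1.3) × f(Cav1.3) + I(T) × f(T).

Cav1.3 has a higher dihydropyridine IC50 than Cav1.2, so a surviving wave may still run on L-type current. Isradipine reduces the third term at low micromolar levels, so a lost wave may have needed T-type current. One observation cannot separate three terms. This may be why mouse pelvic waves can vanish in 1 µM isradipine yet keep their frequency and range in 1 µM nicardipine. That account awaits direct testing, and pig tissue needs its own measurements.

1. Vary the fractions by assigning sheets to each of the three drugs or a parallel vehicle control. Estimate variance from three pigs per treatment before fixing sample size.
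2. Span 1 nM to 10 µM in decades, with ten minutes of exposure preceding five of acquisition.
3. Extract proximal and distal frequency and amplitude, since starting and spreading can fail separately.
4. From a position-time plot, compute P = 100 × d / dmax, where d is each wave's distance and dmax is the recording's longest. Retain aborted waves and compare means per pig.
5. Track the outline, because contraction can continue below the optical detection limit.

Submicromolar suppression by both dihydropyridines supports an L-type term, and suppression by TTA-A2 supports a T-type term. An isradipine-only effect remains attributable to Cav1.3, T-type channels, or both. Abolishing the response to 60 mM KCl cannot justify deleting L-type terms when waves persist, because depolarisation lowers the IC50. Subtypes and responsible cell types remain assumptions without genetic tests.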